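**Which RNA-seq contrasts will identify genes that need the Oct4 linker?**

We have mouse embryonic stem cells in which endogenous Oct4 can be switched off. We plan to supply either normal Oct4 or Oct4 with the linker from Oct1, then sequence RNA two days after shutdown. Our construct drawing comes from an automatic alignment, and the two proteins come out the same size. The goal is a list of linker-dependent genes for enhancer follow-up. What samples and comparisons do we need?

Your contrast will only identify those genes if the linker is the sole element exchanged, and equal protein size does not establish that. Immediately after the linker comes the basic cluster that opens the homeodomain. When the donor has the longer cluster, software can line up the downstream ends and push the leftover residue into the linker columns. You then add a positive charge beside a DNA-binding element, and every gene responding to it lands on your list. Replication cannot remove that error.

I would work in this order.

1. Locate both flanking domains on structures or models of Oct1 and Oct4. Begin the exchange after the last structurally equivalent residue of the upstream domain.
2. In each parent separately, highlight the complete run of lysines and arginines, including any that precede the annotated homeodomain.
3. Pin the first residues of the two runs together, and likewise the last. Absorb any difference with a gap inside the shorter run.
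4. Take Oct1 sequence only up to the residue before its run, then continue from the first residue of Oct4's run. This is the decisive step. Let the total length change if it must.
5. Translate the assembled construct and inspect both joins. The cluster should have Oct4's sequence, length and charge, with nothing from Oct1 extending it.
6. Where reasonable alignments disagree over a residue, make one line including it and another omitting it. A third with a neutral residue there helps distinguish charge from spacing.

Sequence replicates of all lines together, at matched Oct4 protein levels. Contrast each chimera with wild type, and carry forward genes that shift consistently across variants, crediting the linker only with the shared change.

Support for this comes from a single paralog pair in fibroblast reprogramming, so contrast your variants directly to see whether it matters in your cells. If your clusters prove equally long with clear edges, the existing drawing is probably fine.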